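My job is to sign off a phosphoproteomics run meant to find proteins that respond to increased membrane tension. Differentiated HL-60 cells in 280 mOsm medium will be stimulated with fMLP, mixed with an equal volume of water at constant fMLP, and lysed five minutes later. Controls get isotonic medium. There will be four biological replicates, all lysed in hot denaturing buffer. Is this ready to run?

Most people would ask about phosphatases working on after lysis, but the hot denaturant should stop them.

I'm less comfortable that the samples will be labelled by a response that we have only inferred from the recipe. Whenever a cell can oppose a disturbance, the variable of interest may sit still until that opposition is overwhelmed. Meanwhile, the work of opposing it can produce signals of its own.

Here the recipe gives 140 mOsm, and the label would read "high tension". We could miss the real tension targets and publish a list of osmotic responses in their place. Four replicates would only make that list more convincing.

Tension in stimulated HL-60 cells needn't follow dilution proportionally. Halving osmolarity can leave tether force detectably no different and the cells still polarized, while quartering it raises the force and destroys polarity. Spare membrane and volume control are plausible reasons, both unproven. Other labs' results are mixed, which means I have to test this before spending instrument time.

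So it isn't ready. I'll pilot 140, about 93 and 70 mOsm, using one, two and three volumes of water with fMLP maintained. At each dose I'll image polarity and compare tether forces in individual cells before dilution and at five minutes. The run gets the gentlest dose with a reproducible rise, which should also show increased Akt S473 phosphorylation on a blot.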